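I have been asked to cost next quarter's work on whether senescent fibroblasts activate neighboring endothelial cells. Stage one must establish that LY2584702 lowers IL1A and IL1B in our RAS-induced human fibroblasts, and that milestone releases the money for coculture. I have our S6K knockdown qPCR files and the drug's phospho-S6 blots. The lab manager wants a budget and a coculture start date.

Both depend on the drug's effect, which neither file gives me. Knocking down either kinase cuts cytokines with little phospho-S6 change, and this inhibitor suppresses phospho-S6 while barely denting the transcripts. I'll budget for a 20% drop, or 0.32 cycles. That means 9.5(s/0.32)² + 3 split inductions, roughly 26 if the paired ΔCt differences have standard deviation s = 0.5. My 20% is a guess informed by one model, so a pilot comes first. The coculture date stays provisional, because we may see no detectable reduction.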